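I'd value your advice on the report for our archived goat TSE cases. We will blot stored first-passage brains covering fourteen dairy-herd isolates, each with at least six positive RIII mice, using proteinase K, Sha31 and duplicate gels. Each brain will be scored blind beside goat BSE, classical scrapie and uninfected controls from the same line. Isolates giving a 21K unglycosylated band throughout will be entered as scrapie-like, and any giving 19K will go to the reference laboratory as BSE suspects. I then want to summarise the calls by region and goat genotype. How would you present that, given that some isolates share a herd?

Shared herds affect how much your counts mean more than they affect the calls. Fourteen isolates with at least six mice each give 84 or more brains, but mice only replicate their inoculum, and goats from one herd may represent a single introduction. Even fourteen independent scrapie-like results would leave a 95% upper limit of about 20% for the BSE-like proportion, and seven independent herds would leave about 35%. Split by region and genotype, most cells will hold a handful of cases, so one herd could easily create an apparent association.

The typing itself looks sound to me. A gap of around 2 kDa is resolvable with controls alongside, and duplicate gels with blind scoring should contain migration errors. Sha31 binds the protease-resistant core, so it sees both forms. Passage could alter the pattern, but BSE is expected to keep its lower band in RIII mice, and your goat BSE control in the same line tests that directly. Some scrapie sources can also give 19K, which would matter if you were diagnosing BSE, but you are only referring suspects. A minor BSE component hidden under scrapie cannot be wholly excluded, although six separately scored mice and referral on any 19K result make reasonable provision, and "scrapie-like" claims no more than you have seen.

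I would go ahead with the blots and calling rule unchanged. Present one row per isolate, grouped by herd within region, showing goat genotype, the numbers of mice giving 21K and 19K, and the final call. Beneath that, summarise by region and by genotype with both denominators, in the form "five isolates from three herds", noting that a herd can appear under more than one genotype. Keep these as plain counts without percentages or significance tests, describe them as findings in the archived isolates that transmitted to RIII mice, and show any suspects as awaiting the reference laboratory's result.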